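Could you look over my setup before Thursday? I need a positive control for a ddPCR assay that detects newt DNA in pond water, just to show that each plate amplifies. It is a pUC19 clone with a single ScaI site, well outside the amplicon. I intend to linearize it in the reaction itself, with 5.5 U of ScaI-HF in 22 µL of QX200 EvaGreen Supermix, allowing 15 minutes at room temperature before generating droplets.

Your plan is sound. Digestion during setup goes wrong in this supermix with HindIII-HF or BamHI-HF, which leave plasmids supercoiled after a quarter of an hour on the bench. You are using ScaI-HF, and it cuts under exactly the conditions you describe. A portion of the plasmid will remain circular, but the control will still show that the plate amplifies, and the cut leaves your target whole. Add the enzyme as planned, wait the 15 minutes, and make droplets on Thursday alongside your usual blanks.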